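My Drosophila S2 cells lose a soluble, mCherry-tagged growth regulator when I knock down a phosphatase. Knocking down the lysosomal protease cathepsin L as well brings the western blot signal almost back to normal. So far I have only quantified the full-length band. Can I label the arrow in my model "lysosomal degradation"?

You need evidence of delivery first. Impaired lysosomes might alter amino acid signaling and thereby stabilize a protein that never enters them. This explanation is unproven, so check it in your cells. Image the double knockdown with a lysosomal marker and see whether the recovered protein is inside lysosomes or cytosolic. With cathepsin present, look for lysosomal mCherry and a free tag band, which should weaken after protease knockdown. Check whether rescue changes a phosphatase-sensitive mobility shift. Accumulation plus protease-dependent cleavage earns your label. Otherwise, write "cathepsin-dependent loss, site unknown."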